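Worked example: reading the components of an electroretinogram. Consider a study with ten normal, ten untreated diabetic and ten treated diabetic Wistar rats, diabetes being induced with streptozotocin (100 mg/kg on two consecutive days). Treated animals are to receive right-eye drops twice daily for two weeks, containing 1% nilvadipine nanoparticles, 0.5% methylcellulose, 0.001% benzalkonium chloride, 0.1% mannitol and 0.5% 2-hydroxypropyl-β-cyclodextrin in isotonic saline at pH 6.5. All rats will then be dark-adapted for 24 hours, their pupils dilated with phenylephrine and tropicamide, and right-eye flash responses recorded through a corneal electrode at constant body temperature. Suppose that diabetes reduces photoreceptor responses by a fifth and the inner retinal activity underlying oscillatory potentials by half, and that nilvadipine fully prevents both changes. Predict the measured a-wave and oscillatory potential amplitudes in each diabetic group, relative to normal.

I start from the sources of the signals: the a-wave mainly reflects photoreceptors, and oscillatory potentials reflect inner retinal circuits. I take the stated halving as the net inner retinal change, so I don't multiply it by the photoreceptor loss.

Only treated rats receive drops, so could the additives alter their recordings? Benzalkonium chloride can damage corneal epithelium, but 0.001% is five to twenty times below usual preservative levels. Cyclodextrin can extract membrane cholesterol, but 0.5% is mild, the mannitol adds only about 5 mOsm, and pH 6.5 saline is quickly buffered by tears. Methylcellulose could change electrode contact, but it clears readily and is itself a routine coupling agent. I can't see these shifting amplitudes by anything near 20 to 50%, though a vehicle group would confirm that.

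I also wonder whether diabetic pupils or lenses admit less light. Both dilating drugs together should largely equalise the pupils, and dense cataract is unlikely this early. Dark adaptation and temperature are matched.

I therefore predict an a-wave of about 80% of normal and oscillatory potentials of about 50% in untreated diabetic rats, with both at about 100% in the treated group.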